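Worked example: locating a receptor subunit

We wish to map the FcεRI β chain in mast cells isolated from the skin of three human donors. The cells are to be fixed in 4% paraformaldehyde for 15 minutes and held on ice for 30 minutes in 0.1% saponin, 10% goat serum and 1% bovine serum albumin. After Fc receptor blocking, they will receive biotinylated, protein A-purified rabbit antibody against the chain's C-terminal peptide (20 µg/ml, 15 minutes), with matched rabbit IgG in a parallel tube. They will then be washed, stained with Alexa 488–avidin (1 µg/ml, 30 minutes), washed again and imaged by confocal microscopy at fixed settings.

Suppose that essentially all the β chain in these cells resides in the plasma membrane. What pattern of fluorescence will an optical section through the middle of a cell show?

The C terminus of the β chain faces the cytoplasm. Saponin lets the antibody reach it, so specific binding should produce a thin ring at the cell's edge.

The image, however, shows wherever the avidin goes. Avidin is a strongly basic protein, and skin mast cells are packed with granules containing heparin, which is highly negatively charged. Avidin binds these granules so well that its fluorescent conjugates are standard mast cell stains. This requires neither biotin nor primary antibody, and permeabilization gives it access to the cell interior. Serum, albumin and Fc receptor blocking will not reliably prevent the interaction. Because heparin is far more abundant than the receptor, even 1 µg/ml avidin should give substantial granule staining, probably enough to dominate the image.

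The rabbit IgG tube will show the same granules, revealing that this signal does not represent an internal store of β chain. To map the chain, we should replace avidin with a fluorescent anti-rabbit secondary antibody, or label the primary directly, and confirm that the IgG control is dark.

With the protocol as written, a central section will show **bright granular fluorescence throughout the cytoplasm around a dark nucleus**, with any specific membrane rim hard to distinguish, even though essentially all the β chain is in the plasma membrane.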